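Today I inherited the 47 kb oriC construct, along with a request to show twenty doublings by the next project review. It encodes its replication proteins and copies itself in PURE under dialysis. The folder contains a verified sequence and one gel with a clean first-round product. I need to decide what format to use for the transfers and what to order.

My instinct is droplets, since small circles would exploit the common protein pool. But that assumes they inevitably appear. They probably come from breakage and religation, which crowding may reduce. I will stay in bulk and add 8% (w/v) dextran 200,000 inside and outside the membrane each round, diluting by the measured full-length amplification. I expect the band pattern to hold. Since the mechanism is unproven, I will carry a control without dextran for three rounds or more, watch for lower bands, and sequence the final DNA.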